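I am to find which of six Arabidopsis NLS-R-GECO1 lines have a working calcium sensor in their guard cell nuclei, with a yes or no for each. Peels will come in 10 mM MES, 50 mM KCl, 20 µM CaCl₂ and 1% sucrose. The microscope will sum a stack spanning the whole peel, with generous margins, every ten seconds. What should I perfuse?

Focus drift is the obvious worry, but those stacks will keep each nucleus in view.

More interesting is that my starting solution could provoke the very signal I mean to evoke, and an active reference makes real changes look small. Malaria parasites engineered for protein depletion can have poor transport beforehand, possibly from incomplete expression, so that depletion seems harmless. Here, 20 µM CaCl₂ drives nuclear fluctuations even with 50 mM KCl, and to measure a hormone response I would omit it after opening the stomata.

But I only need a yes or no. A dead sensor cannot report calcium fluctuations, so any that appear are further evidence of a working one, and I am not ranking amplitudes. I will keep the full opening buffer, record for five minutes, apply 100 mM CaCl₂ for five more, and pass lines whose nuclei clearly brighten.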